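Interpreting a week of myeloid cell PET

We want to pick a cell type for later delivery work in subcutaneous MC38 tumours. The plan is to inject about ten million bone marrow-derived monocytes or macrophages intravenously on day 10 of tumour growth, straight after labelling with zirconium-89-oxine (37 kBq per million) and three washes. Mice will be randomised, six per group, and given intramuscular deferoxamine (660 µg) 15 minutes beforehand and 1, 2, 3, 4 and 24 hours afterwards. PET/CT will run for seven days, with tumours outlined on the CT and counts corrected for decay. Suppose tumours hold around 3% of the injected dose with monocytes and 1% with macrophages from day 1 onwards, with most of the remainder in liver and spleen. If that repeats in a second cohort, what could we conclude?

PET detects zirconium wherever it is, so the tumour signal could include label released by dying cells. If neither cell type homed, leaky tumour vessels and resident phagocytes could still collect some activity.

That route would have to supply an extra two percent of the entire dose in the monocyte group by day 1. A small tumour would capture, as a rough estimate, a few percent at most of circulating released label, so much of the monocyte dose would have to escape. Yet the washes remove unbound tracer, deferoxamine sends accessible free zirconium into urine during the period when the difference appears, and most activity remains in liver and spleen. Debris also goes chiefly to those organs. Released label could contribute to the 1% signal, but is an unlikely explanation for the gap.

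Later death within the tumour is harder to see, because local phagocytes can retain the label. This limits claims about survival without undoing the evidence of arrival.

A repeated result would support the conclusion that monocytes reach these MC38 tumours better than macrophages, delivering about three times as much label, equivalent to roughly 300,000 versus 100,000 injected cells. Monocytes are the reasonable choice for delivery work, although the plateau does not establish that they remain alive for seven days.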